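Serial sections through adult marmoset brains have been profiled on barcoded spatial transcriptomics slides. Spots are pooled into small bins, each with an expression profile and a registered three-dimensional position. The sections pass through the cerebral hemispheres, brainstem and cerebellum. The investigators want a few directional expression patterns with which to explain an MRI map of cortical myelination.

Suppose each bin's expression reflects brain-wide positional trends plus noise: X = YB + E, with X centered and Y standardized (|x|, y, z). Then XᵀY = BᵀYᵀY + EᵀY. Partial least squares draws its directions from this matrix. Cortex supplies little expression contrast along these trends, so adding other structures can strengthen signal relative to noise. Therefore normalize and fit all bins together, compute T = XR using the fitted rotations, and only then regress myelination on cortical scores. Shared axes are an assumption here, so bootstrap the R² difference against cortex-only fitting.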